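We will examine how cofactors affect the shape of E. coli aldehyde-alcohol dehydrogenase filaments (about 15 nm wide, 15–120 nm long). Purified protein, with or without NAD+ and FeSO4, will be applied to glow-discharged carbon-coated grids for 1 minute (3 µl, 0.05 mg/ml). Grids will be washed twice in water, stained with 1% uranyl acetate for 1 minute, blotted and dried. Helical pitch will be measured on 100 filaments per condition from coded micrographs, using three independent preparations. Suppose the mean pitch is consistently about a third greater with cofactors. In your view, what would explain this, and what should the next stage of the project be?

The natural reading is that cofactor binding shifts AdhE from a compact helix to an extended one. A modest rotation between domains, repeated at every subunit, could readily lengthen each turn by a third.

The possible objection is that stained, dried filaments selected for measurement might misrepresent those in solution. Adsorption and drying can flatten particles, and the shortest filaments have too few turns to measure. To create this result, however, those effects would have to differ greatly between conditions. Both samples receive the same grids, washes and stain, coding prevents selection in favour of the expected answer, and the difference recurs in three preparations. Flattening mainly alters height and width, whereas a one-third change in axial repeat amounts to several nanometres, which negative stain resolves comfortably. Any cofactor lost during washing would tend to shrink the difference. The absolute pitches may be slightly distorted, but a shift this large is unlikely to be manufactured by the method.

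The cofactor-driven extension therefore stands, and the next stage should establish how it happens. Test NAD+ and Fe2+ separately to identify the trigger, then determine cryo-EM structures of the compact and extended forms to locate the hinge, the bound cofactors and any change in the path between the two active sites. Those structures will guide activity measurements on variants that favour either state, showing whether extension helps catalysis.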